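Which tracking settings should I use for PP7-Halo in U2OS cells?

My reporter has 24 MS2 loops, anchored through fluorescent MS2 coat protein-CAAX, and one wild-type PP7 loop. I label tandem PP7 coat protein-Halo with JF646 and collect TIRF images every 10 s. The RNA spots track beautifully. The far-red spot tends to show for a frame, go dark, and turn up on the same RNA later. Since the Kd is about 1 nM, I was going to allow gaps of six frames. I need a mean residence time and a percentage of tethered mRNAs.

The telling detail is that the spot returns to the same RNA. That is what repeated occupation by new molecules looks like. In these cells, expect roughly exponential visits averaging about 3.6 s, regardless of what the in vitro Kd suggests. Your interval misses most of them, and closing six-frame gaps would manufacture long stays. You need two separate acquisitions.

For residence time, do the following.

1. Keep the single loop and reduce the ligand to about 1 nM. Extra loops let visits overlap.

2. Take 100 ms protein exposures about every 0.3 s. After a pilot, make sure the interval is near τ/10 or shorter, where τ is the mean dwell.

3. Segment each trace into on and off states with minimal bridging. Use one-loop spot intensity as your single-molecule standard.

4. Fit the on-times, allowing for the detection limit and truncated tracks. Do not convert off-times to affinity, since they depend on free protein and labelling.

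5. Vary the laser power, because bleaching shortens dwell as power rises. Also try a loop mutant with about tenfold weaker affinity, which should shorten visits. If dwell hardly changes with power, drops with the mutant, and the RNA remains visible, read signal loss as dissociation.

For the tethered percentage, proceed differently.

1. Label with about 100 nM ligand. Expose protein for 500 ms, which blurs unbound molecules, and RNA for 300 ms, every 2 s for 5 min.

2. Call an mRNA positive if it colocalises for at least 8 s at least once.

3. Report fractions for cells with more than 15 mRNAs. Expect around half with one loop and almost none without it. Some reporters never bind, possibly through misfolding.

Keep the 8 s rule out of your dwell analysis, as it retains only exp(−8/3.6), or about 11%, of visits. Trust your own fit over the 3.6 s figure, which rests on one construct. The reason for the fast exchange is unknown, and a small photophysical contribution remains possible.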